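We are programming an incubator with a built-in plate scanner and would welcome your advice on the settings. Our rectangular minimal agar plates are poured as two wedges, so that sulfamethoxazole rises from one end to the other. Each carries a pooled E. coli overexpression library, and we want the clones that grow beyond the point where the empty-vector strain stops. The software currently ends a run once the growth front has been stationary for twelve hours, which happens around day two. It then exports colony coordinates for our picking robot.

Replace that stopping rule with a run of at least seven days. The front is formed by cells under little inhibition. Beyond it, sulfonamide-resistant clones may still be growing too slowly for the scanner to see, so an export on day two could omit your real hits.

Keep the plates humid, scan daily, and include empty-vector plates throughout, because gradients flatten and background colonies can emerge. The one-week figure comes from centrally spotted plates, so check it in your format: export coordinates once the library's excess of colonies over the controls has plateaued.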